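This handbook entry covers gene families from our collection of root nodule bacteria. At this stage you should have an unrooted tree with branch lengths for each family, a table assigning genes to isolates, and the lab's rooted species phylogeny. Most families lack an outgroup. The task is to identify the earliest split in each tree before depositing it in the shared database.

1. Apply minimal ancestor deviation (MAD) first, because it tolerates transfer and topological error. It minimizes root-mean-square 2d(a,i)/d(i,j) − 1 over tip pairs (a is their ancestor, and d is path length).
2. Reconcile and count transfers per leaf, because heavy transfer drives parsimony roots tipward.
3. Up to roughly 0.05 (0.1 for nearly flawless trees), reroot by parsimony with loss/duplication/transfer costs of 1/2/5. The default 1/2/3 roots less accurately, however common transfer is.
4. Otherwise deposit the MAD root, because tuning cannot compensate. Flag strongly unclocklike trees, since these weaken MAD.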